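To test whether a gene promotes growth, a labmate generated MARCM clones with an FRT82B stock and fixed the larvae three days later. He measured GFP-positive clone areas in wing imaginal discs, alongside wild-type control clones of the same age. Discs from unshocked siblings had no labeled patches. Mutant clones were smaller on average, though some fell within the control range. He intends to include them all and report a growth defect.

His analysis is appropriate. Normal-sized clones would deserve suspicion if they were neuroblast lineages in the larval central brain. There, an intact tub-GAL80 can become inactive and stay that way through later divisions, so heterozygous cells acquire the label and weaken the apparent phenotype. Work in that tissue needs a genotype readout independent of GAL4.

These measurements come from wing discs, where such background is rare, and his unshocked discs agree with that expectation. He can take the green patches as mutant clones without adding a genotype channel or correcting the mean.

He should proceed with the comparison of mutant and control areas, ideally outlining clones on coded images. The analysis should account for clones that share a larva, and the figure should show the full distributions with the effect size and its uncertainty. Overlap is unsurprising, since even wild-type clones vary considerably in area, and he is right to retain the large ones. The conclusion that losing the gene reduces clone growth in the wing disc can rest on that ordinary comparison.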